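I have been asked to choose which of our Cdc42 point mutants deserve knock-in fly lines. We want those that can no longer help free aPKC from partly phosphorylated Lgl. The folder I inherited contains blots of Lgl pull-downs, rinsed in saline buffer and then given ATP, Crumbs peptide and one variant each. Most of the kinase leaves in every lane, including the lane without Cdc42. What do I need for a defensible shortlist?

I should repeat the assay on beads preloaded with 10 µM ADP and 10 mM MgCl₂ before ranking anything. Rinsing can strip ADP from the stalled kinase, letting ATP skip the slow exchange that Cdc42 is thought to promote. Even a useless mutant would then look functional. I will lengthen loading until ATP-only release bottoms out, skip further rinses, and add 100 µM ATP, Crumbs and each activated variant at one ADP-to-ATP ratio. Once wild type clearly outpaces the control without Cdc42, I can shortlist mutants by release rate.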